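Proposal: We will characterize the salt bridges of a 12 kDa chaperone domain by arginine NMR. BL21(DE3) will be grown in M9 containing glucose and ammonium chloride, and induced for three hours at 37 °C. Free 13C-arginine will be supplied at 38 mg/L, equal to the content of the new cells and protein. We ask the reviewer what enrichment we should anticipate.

Review: The design equates the amount incorporated with the amount that must be supplied. That is unsafe for any metabolite that a host can both produce and redirect, since its own product can replace whatever is lost. Here unlabeled arginine could dominate the domain, and weak peaks might be mistaken for mobile salt bridges undergoing exchange.

I would anticipate low enrichment. Even with feedback inhibition, the response can be sigmoidal, remaining poor up to about 40 mg/L before reaching over 85% at 80–120 mg/L. The cause has not been demonstrated. Please cost the work at no less than 80 mg/L, or 96 mg/L of hydrochloride, shrinking the culture if funds are fixed. Because laboratories' findings conflict, add a preliminary measurement of enrichment at that dose, with a 40–160 mg/L series to follow if it falls short.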